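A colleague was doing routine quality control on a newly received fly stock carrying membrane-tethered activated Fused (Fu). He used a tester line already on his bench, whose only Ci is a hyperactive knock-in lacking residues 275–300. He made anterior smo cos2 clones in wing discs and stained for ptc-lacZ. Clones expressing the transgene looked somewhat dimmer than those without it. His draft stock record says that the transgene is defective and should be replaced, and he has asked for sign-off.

That record could condemn a working transgene, because active Fu can produce exactly this dimming. The tester lacks S286/T294. In the absence of Cos2, Fu tends to inhibit Ci that is missing a site cluster, or at best leaves it unchanged. Hyperactivity offers no protection, since a deletion can relieve inhibition while also removing activating sites. Cos2 probably helps Fu work through those that remain.

Repeat the check with a wild-type ci knock-in as the sole Ci source at the same dose. Compare smo cos2 clones with and without the transgene, dividing their intensity by the anterior-posterior border intensity of wild-type discs processed alongside. Intact Ci does not need Cos2 to respond, so a good stock should roughly double activity. Suspect the stock if that fails.

To understand the tester, also assay it in smo clones retaining Cos2, test differences two-sided, and stain full-length Ci for reduced abundance. Support for the reversal is limited, and blaming S286/T294 specifically would require point mutants. Keep the stock until the wild-type result is in.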